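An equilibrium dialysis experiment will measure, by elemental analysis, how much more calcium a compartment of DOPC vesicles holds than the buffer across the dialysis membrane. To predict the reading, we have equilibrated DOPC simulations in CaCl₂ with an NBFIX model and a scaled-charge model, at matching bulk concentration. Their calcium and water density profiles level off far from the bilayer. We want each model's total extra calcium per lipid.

Integrate the density profiles to obtain a surface excess. The formula follows from how the dialysis reading arises.

At equilibrium, solution far from the vesicles has the composition of the buffer. Call its calcium-to-water number ratio r, and read it from the two plateaus.

A slice of area A and thickness dz contains Aρ_Ca(z)dz ions, where ρ is number density. The same amount of water in plain buffer would carry Arρ_water(z)dz ions. Subtracting, summing over the box and dividing by the N lipids in both leaflets gives

Excess per lipid = (A/N) ∫ [ρ_Ca(z) − rρ_water(z)] dz.

Nothing in this derivation depends on what an ion touches. That distinction matters when the question is direct binding, because NBFIX can leave calcium hydrated at the depth where a scaled-charge ion coordinates lipid oxygens. Similar profiles then conceal very different contact counts.

Elemental analysis, however, registers both kinds of ion equally, and a contact count would omit part of the signal. Report the integral for each model, with uncertainties from block averaging.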